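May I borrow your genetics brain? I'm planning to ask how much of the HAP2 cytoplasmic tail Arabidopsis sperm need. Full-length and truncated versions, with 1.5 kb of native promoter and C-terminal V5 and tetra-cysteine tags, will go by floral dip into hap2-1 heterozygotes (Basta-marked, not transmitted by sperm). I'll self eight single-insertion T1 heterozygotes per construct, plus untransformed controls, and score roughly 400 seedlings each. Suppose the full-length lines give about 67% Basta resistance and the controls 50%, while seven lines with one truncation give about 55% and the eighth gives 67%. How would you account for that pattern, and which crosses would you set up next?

I'd read that as a truncation that works, but poorly, with the eighth line probably making enough extra protein to compensate. The missing stretch would contribute to efficiency or protein accumulation without being essential.

Half the eggs carry hap2-1, which gives your 50% in the controls. With an unlinked, hemizygous, fully rescuing transgene, three of the four pollen classes function, and one of those carries hap2-1. Paternal transmission is then a third, giving 67% resistance. Working backwards, 55% means about 10% paternal transmission, so mutant pollen with the truncation succeeds roughly a fifth as often as normal pollen.

Is 55% really above 50%? With 400 seedlings, the standard error is about 2.5 points, so one line wouldn't convince me, but seven agreeing lines bring it to about one point. The eighth is nearly five standard errors above the rest, so chance is unlikely.

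Could that line simply have its insertion linked to hap2-1? Even complete linkage would only raise this weak rescue to about 59%. A favourable insertion site or tandem copies at one locus fits better, though I'd confirm by PCR that it contains the truncation and hasn't been mixed up with a full-length line.

Next, I'd put pollen from the eighth line, several typical lines and both controls onto male-sterile ms1 females, so every resistant seedling represents paternal transmission. Expect about 33% for the full-length and eighth lines, 10% for the typical lines, and essentially zero for untransformed heterozygotes. Resistant progeny should carry the transgene. Reciprocal crosses with wild-type pollen should give 50% throughout.

Finally, I'd follow the eighth line's insertion through a backcross and compare V5 levels in pollen. If strong rescue travels with that insertion and with more protein, dosage is the likely explanation.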